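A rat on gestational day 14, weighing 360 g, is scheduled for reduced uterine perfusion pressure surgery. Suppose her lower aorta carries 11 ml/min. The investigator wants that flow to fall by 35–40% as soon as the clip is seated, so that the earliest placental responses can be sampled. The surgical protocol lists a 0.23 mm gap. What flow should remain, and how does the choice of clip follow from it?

Assuming this clip removes 40% would overstate the remaining flow about fourfold. Clipping flattens the lumen, resistance climbs steeply, and 0.23 mm removes roughly 85%.

A downstream flow probe reads Q₀ before clipping and Q₁ afterward. The loss is Q₀ − Q₁, so the percentage reduction is R = 100 × (1 − Q₁/Q₀). Rearranging gives Q₁ = Q₀ × (1 − R/100), here 6.6–7.15 ml/min.

Try 0.43 mm, a thinly supported starting value. With anesthesia stable, average ten minutes for Q₀ and five for Q₁. Enlarge the gap slightly if Q₁ is too low, and reduce it if too high.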